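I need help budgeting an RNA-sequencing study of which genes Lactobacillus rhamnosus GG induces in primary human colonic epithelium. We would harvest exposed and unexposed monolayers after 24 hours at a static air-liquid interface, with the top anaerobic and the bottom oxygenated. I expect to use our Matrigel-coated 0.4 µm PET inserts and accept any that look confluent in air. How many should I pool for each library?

Pooling won't rescue this design, because your exposed samples would be the remnants of a dying sheet. On that membrane, cultures that look confluent in air acquire damaged patches once the gas is anaerobic. After a day with this strain, few cells remain attached. Your gene list would mix the probiotic response with injury and cell loss.

Switch to collagen-film 8 µm PET (100,000 pores/cm²), which keeps the epithelium intact over that period. Treat it with plasma for 5 minutes, then 5% aqueous 3-aminopropyltriethoxysilane for an hour. After washing, apply 1% glutaraldehyde for 30 minutes and air-dry. Set 200 µL of neutralized 1 mg/mL collagen I on top in a 12 mm mold (37 °C, 30 minutes). Unmold and dry for at least 5 hours at 40 °C. Rinse with water, mount on oxygen-impermeable inserts, disinfect, rinse again, and add 1% Matrigel.

This support itself raises basal IL-8 secretion about eightfold in air, so your unexposed controls must share it. Measure RNA yield from the new inserts and base your pooling on that.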